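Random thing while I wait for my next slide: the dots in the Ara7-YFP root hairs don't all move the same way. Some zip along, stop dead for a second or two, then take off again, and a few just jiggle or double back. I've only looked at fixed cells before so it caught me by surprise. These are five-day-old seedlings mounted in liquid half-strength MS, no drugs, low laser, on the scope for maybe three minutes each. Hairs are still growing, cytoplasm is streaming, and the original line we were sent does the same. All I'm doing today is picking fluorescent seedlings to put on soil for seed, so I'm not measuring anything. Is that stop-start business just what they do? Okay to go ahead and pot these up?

Yes, that's just what they do, so go ahead and pot them up. Ara7 labels endosomes, mostly the late, multivesicular kind, which are carried along actin by myosins and the streaming cytoplasm. They run, pause, jiggle and switch tracks, and in root hairs the flow itself turns around near the tip, so doubling back is expected too. Growing hairs, active streaming and the same behavior in the original line all say that you're looking at healthy cells.

Pick seedlings with clear dots and normal-looking roots and shoots. There's no need to favor the very brightest, since moderate expression is usually better for later imaging. Keep them wet while they wait, float the coverslip off with a little extra medium, and lift each one from under the cotyledons without squeezing the hypocotyl.

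Five-day-old seedlings dry out quickly, so tuck the roots into well-moistened soil and keep them under a clear lid for three or four days, then open it gradually. Any that look too small to handle can go back on a half-strength MS plate for a few days, though watch for contamination after their time on the slide. Pot a few spares, and label and harvest each plant separately so that you can check which families are uniformly fluorescent next generation.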